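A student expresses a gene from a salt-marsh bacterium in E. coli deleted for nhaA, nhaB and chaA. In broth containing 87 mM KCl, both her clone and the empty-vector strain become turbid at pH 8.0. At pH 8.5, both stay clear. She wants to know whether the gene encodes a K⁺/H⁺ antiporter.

**Why did the empty-vector strain grow?**
Supplementary potassium helps the host withstand pH 8.0 by itself.

**Does failure at pH 8.5 rule out antiport?**
No. That much alkali can also halt cells with a working antiporter.

**What should she try next?**
She should drop the KCl, buffer tryptone and yeast extract to pH 8.0 with 100 mM HEPES–Tris, and measure OD600 after 24 hours at 37 °C. Support for this recipe is slim, so she must see a known K⁺/H⁺ antiporter succeed, and vector and sodium-specific controls fail, before scoring her clone.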